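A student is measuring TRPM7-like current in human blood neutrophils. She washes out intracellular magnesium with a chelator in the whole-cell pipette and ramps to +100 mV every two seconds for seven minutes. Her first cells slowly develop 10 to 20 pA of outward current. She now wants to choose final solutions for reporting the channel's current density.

Most people would substitute gluconate for chloride, make the bath slightly hypertonic and leave out drugs. To see what remains, write

I(measured) = I(cation) + I(proton) + I(leak) + I(anion).

At strongly positive voltages, the last term scales roughly as open channels × permeability × external anion concentration. It vanishes only if a factor does.

Mild hypertonicity cannot zero the first factor, because dialysis opens LRRC8A channels even in shrinking neutrophils. Substitution cannot zero the second, because gluconate retains about 0.16 of chloride's permeability. Several tens of picoamperes in chloride therefore imply something approaching 10 pA in gluconate, developing alongside her signal.

She must keep those channels shut or block them. Perforated patch keeps them shut but excludes her chelator. That leaves gluconate solutions with 100 µM NPPB in the bath throughout, tested first for effects on her channel. Pipette ionic strength, ½Σcz² for concentrations c and charges z, should stay near 150 mM, since lowering it strengthens activation.

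The residual estimate rests on limited data. She can check by restoring bath chloride with free divalents matched and junction potentials corrected. Extra outward current means the block is incomplete.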